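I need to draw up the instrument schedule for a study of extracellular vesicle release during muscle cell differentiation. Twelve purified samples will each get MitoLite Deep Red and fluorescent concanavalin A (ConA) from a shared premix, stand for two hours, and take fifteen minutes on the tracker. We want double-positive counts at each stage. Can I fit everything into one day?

The timetable assumes that two stains can go on together because they bind different things. Yet neighbours on a tiny particle may impede or quench one another. Whatever the true explanation, ConA added with MitoLite can wipe out most MitoLite detection. I could spend the day collecting near-zero counts and miss a real change with differentiation.

So each tube needs two additions. I'll give 10 µL of vesicles 1 µL of MitoLite, add 1 µL of ConA after an hour in the dark without washing, and dilute to 1 mL at two hours. With starts fifteen minutes apart, that takes about five hours.

The first hour is only a guess, so I'll book an earlier session for matched unstained, single, simultaneous and sequential aliquots. If either channel's sequential positive fraction falls below its single stain's by more than replicate variation, I'll try a longer wait or less ConA before fixing the schedule.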